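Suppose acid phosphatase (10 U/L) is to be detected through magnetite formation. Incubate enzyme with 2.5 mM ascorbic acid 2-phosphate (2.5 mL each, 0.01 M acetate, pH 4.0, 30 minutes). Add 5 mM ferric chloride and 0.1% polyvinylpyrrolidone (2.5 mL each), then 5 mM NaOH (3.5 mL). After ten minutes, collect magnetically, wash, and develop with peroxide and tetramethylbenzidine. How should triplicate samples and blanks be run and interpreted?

Let's see what separates sample from blank. With 2.5 mL of 10 U/L enzyme, we release roughly 0.75 µmol each of ascorbate and phosphate. Iron phosphate precipitation wouldn't cancel against the blank, but it could take only about 6% of our 12.5 µmol of iron, so it is secondary.

Next we count the base, because magnetite needs alkaline conditions. We add just 17.5 µmol of hydroxide. Precipitating the iron takes about 37 µmol, and 5 mL of acetate buffer holds roughly another 42 µmol of acetic acid. We therefore stay acidic, around pH 3 to 4. Both tubes share this shortfall, but subtraction can't rescue it: the ferrous iron carrying our signal stays dissolved and is discarded with any nonmagnetic ferric solids.

As written, we should expect essentially no magnetite and blank-like colour in all triplicates, which would not mean the enzyme is absent. We need much stronger base, for example 3.5 mL of 0.5 M NaOH, confirming a pH above about 10 in every tube. We first check that an ascorbate spike gives magnetic, colour-producing particles. Then we run triplicate samples, no-enzyme blanks and enzyme standards with identical buffer, substrate and washing, and interpret blank-corrected absorbance at 652 nm against those standards.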